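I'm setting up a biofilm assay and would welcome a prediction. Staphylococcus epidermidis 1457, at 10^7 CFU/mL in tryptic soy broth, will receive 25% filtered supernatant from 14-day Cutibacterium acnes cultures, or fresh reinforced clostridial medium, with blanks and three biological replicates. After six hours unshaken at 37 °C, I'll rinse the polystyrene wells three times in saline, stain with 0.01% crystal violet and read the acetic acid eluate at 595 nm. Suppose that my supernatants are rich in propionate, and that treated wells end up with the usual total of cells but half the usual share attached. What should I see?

Crystal violet reports the dye retained by whatever survives rinsing, chiefly attached cells and their matrix. Strain 1457 adheres strongly and should leave a readily measurable film by six hours from this inoculum. Unattached cells are discarded, so the signal should follow the total number of cells multiplied by the share attached.

Spent medium could lower that signal simply by slowing growth, through acidity, nutrient depletion or propionate itself. To mimic a halving of attachment, however, it would have to cut the population by about half. The treated wells here contain the usual total, so that explanation does not apply. If attachment were also unaffected, they would stain much like the controls.

The supernatant could also conceivably interfere with the dye. Propionate is small, soluble and colourless, though, and three rinses remove it before staining. Both groups are then stained and eluted in the same solutions, so differences in culture pH should have little direct effect, and the blanks account for background binding.

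Proportionality is the remaining consideration. A very heavy film could deplete the dilute stain or exceed the reader's range, compressing the difference, while less matrix per attached cell could enlarge it. For a six-hour film these are more likely to shift the ratio modestly than to hide a twofold change, and any very dark eluate can be diluted before reading.

The treated wells should therefore be visibly paler, with a blank-corrected A595 of roughly half the fresh-medium control. As an illustration, a control of 1.0 would correspond to about 0.5. Unwashed parallel wells, thoroughly dispersed, should show similar total growth, with more of the treated cells in the removable fraction. Under the stated conditions, the weaker staining would correctly reflect reduced biofilm formation.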